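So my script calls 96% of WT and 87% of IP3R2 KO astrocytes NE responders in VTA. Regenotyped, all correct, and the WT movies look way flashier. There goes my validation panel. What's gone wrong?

Probably nothing. In VTA, most knockout somata can still respond to NE, likely through other IP3 receptors, with a low, sustained rise in place of large WT oscillations. A yes/no call hides that difference, which fits your movies. VTA responses vary between labs, though, so check this in your own traces.

First, run the unchanged script on an equally long vehicle or drug-free window. If many cells still respond, you're counting noise or spontaneous events. A rule of any frame above baseline plus 2 SD will pass about 90% of cells over 100 independent frames on noise alone. In that case, try requiring 3 SD for at least two seconds, with activity exceeding that cell's baseline. Tune on control windows to about 5% false positives, then lock the rule for both genotypes.

If the control comes back clean, plot ten KO responders beside ten WT on identical ΔF/F axes, without scaling each to its peak. Abrupt steps at the solution switch suggest movement, so register the movies and exclude focus shifts. Low plateaus absent with vehicle are probably real. Score processes separately from somata.

For your panel, plot somatic ΔF/F peak and area for all cells, summarized per mouse, with average traces alongside. Use a pre-drug F0, since a sliding baseline can erase plateaus. If the genotypes still match, check background subtraction and compare the movies at identical contrast, since brighter WT labeling could be fooling your eye.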